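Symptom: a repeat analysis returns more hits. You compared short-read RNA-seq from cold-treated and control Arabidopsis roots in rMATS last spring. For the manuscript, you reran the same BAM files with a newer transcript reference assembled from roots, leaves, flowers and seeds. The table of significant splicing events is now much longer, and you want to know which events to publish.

Likely cause: rMATS takes its event templates from the reference. Isoforms that roots never express create additional comparisons, yielding real discoveries alongside structures your plants lack.

Fix: Pool cold and control reads, then examine each event's two paths individually. Accept a path if it fits an independently established root transcript or has split reads over all its defining junctions. Lowering the P threshold leaves some false events, while reverting to the old table can lose real ones. Junction support is an unvalidated screen, so test headline events by RT-PCR.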